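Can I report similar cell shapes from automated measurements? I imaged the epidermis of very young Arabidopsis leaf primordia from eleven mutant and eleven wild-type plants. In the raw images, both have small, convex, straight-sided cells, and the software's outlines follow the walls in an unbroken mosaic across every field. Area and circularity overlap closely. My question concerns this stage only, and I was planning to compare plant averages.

Your cells are small polygons, and the outlines cover them all. Automated measurements can hide a phenotype when large, deeply lobed cells go undetected, leaving a more-lobed mutant represented by its plainest cells. Your fields have neither those shapes nor gaps in detection, so a separate hand-traced sample is unnecessary.

Carry on with one mean per plant for each measurement, and report the genotype differences with confidence intervals. If those exclude biologically meaningful changes, you can say that area and circularity are similar at this stage.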